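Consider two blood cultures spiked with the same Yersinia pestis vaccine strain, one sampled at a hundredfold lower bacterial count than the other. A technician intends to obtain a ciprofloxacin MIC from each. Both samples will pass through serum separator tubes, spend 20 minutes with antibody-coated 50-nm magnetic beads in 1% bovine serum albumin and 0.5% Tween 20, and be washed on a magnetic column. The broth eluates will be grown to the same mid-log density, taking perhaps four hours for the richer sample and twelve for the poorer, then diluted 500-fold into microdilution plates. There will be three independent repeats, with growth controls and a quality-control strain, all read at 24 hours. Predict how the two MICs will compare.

An MIC depends on the strain's susceptibility and on the test conditions, especially the number and physiological state of the cells put into the wells. Here the strain is the same, and both eluates are grown to the same mid-log density before an identical dilution. The hundredfold starting difference is therefore absorbed as waiting time. It takes between six and seven doublings to make up a factor of 100, and fitting those into eight extra hours implies a doubling time of roughly 1.2 hours, which is reasonable for Y. pestis.

One might wonder whether beads, antibody, Tween or handling stress could change the response to ciprofloxacin, particularly as the richer sample has less time to recover. For that to matter, the effect would have to persist into the plates. The column wash removes most of the detergent and albumin, and any remainder is diluted in broth and then another 500-fold. Even four hours allows roughly two or three doublings, so both cultures are actively growing by the time they meet the drug. Beads do not multiply with the cells, and scattered 50-nm particles on a bacterium a micrometre or two long are no real barrier to a small molecule. The 24-hour test then depends on many further generations of essentially bead-free descendants, and the growth controls will show whether both inocula grow properly.

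Nor should the longer preculture select for resistance, since it contains no antibiotic and adds only a handful of generations. What remains is the ordinary variation of a twofold dilution series, in which repeats can differ by one well.

The two samples should give the same ciprofloxacin MIC, to within one twofold dilution, across the three repeats. The poorer sample will simply deliver its result about eight hours later.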